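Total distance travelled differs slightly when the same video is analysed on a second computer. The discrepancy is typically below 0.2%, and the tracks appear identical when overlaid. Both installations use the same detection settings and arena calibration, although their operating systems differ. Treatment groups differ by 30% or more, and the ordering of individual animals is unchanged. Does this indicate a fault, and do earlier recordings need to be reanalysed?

No, this does not indicate a fault, and you do not need to reanalyse earlier recordings. Operating systems can decode video and round numbers slightly differently, shifting detected positions by fractions of a pixel. These shifts are invisible in an overlay but add up to small differences in total distance.

A discrepancy below 0.2% is at least 150 times smaller than your treatment differences, and the ranking of animals is unchanged, so your conclusions are unaffected.

Carry on with your existing results. Where convenient, analyse each experiment on one computer, and record the software version and operating system with the settings. It is also useful to keep this video as a reference to rerun after updates, when a shift of a few percent or visibly different tracks would merit a look.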